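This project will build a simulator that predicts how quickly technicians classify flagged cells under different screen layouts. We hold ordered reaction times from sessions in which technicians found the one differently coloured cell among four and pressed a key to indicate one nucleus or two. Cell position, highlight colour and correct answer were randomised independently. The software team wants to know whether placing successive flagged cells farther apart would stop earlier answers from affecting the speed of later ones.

The recommendation depends on how response priming travels across positions. Adjacent trials alone could make relocation look fully effective, because transfer may appear only after two or more trials. As this pattern has limited support, we will estimate it here.

Before exclusions, we will code eight lags of response match (R_k = ±0.5), colour match, target separation d_k and the previous occupant of the target's location. A joint mixed regression, with technician-specific effects, will include response, occupant, their interaction and colour. We will estimate different-position benefits at lag one and across lags two to six, and test their difference. We will treat priming as local only if both intervals exclude the software team's prespecified tolerance.

For the simulator, H = Σ R_k × λ^(k−1) × g(d_k) will replace the response terms, with λ between zero and one. We will fit g = 1, g = 1 only at zero distance, and g = exp(−d/σ) by maximum likelihood per technician, and compare AIC. The winner will guide spacing only if it predicts held-out blocks and reproduces the lag profiles, since underestimating late transfer would oversell relocation.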